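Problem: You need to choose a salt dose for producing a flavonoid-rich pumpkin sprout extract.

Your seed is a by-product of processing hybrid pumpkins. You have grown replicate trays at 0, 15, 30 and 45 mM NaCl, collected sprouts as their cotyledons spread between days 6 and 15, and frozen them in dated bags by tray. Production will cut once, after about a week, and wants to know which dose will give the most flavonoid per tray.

The usual approach is to grind each tray's bags together and choose the richest dose, but that powder includes late sprouts that production will never cut. Although picked at the same stage, they can differ from early sprouts by more than the doses differ, and may respond differently to salt. The best dose for the blend can be wrong for the first week's crop.

Remedy:

1. Sort each tray's bags into early and late cohorts, using the production cutting day as the boundary.
2. Freeze-dry, weigh and assay the cohorts separately, allowing about 0.1 g of dry tissue each. Measure flavonoids themselves, since total phenolics can hide opposing shifts.
3. Model dose, cohort and their interaction, with a random tray effect.
4. Choose the dose on early concentration multiplied by early dry mass per tray. Salt can push sprouts past the cutting day, so a richer powder may still yield less.

If the bags are already blended, regrow the trays. This advice rests on limited evidence from melon, so let your own cohort comparison decide whether pumpkin needs splitting in future.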